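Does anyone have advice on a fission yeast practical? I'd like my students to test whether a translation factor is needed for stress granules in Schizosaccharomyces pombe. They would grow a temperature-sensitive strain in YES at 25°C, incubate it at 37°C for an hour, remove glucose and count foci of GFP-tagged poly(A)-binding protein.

Rehearse with wild type, both heated and unheated. In budding yeast grown in YPD at 25°C, that incubation alone inhibits the Pab1-GFP granules seen after 10 minutes without glucose. I can't say whether fission yeast does likewise, but if so, students would blame the wrong thing.

If heated wild type responds normally, keep your schedule. If its counts stay low, try 10 minutes in prewarmed 37°C medium, and adopt that only once wild type forms granules and a separate translation assay confirms that the mutant factor is inactivated.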